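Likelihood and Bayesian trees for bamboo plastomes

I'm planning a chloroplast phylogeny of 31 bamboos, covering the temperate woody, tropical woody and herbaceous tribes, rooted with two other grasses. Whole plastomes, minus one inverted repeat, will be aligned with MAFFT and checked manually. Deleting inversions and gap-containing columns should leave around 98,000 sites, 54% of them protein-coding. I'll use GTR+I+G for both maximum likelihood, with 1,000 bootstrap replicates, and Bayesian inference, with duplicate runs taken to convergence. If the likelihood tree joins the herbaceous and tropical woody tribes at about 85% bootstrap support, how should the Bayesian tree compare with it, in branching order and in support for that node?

Both analyses use the same alignment and substitution model, so they rest on the same likelihood function. With about 98,000 sites and only a few dozen taxa, the data should dominate ordinary priors, and converged Bayesian runs should concentrate on trees at or near the likelihood optimum.

Nearly half of the sites are not protein-coding, and these could favour a different arrangement of the tribes. To make your two trees disagree, however, that conflict would have to affect the methods differently. Here both receive the same mixture of sites and model it in the same way, so any pull is shared. It bears on whether the grouping reflects true history, but gives little reason to expect different trees.

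The support values will differ because they measure different things. Bootstrapping asks how often a clade survives resampling of the sites, and a short branch supported by a modest excess of characters is lost in some replicates. Posterior probability is conditional on the observed alignment and model, and an advantage of only a few log-likelihood units can bring it close to one.

Expect the Bayesian tree to show the same branching order, apart perhaps from poorly supported nodes among very similar plastomes, such as those of the temperate bamboos. It should join the herbaceous and tropical woody tribes, with the temperate tribe sister to them, at a posterior probability above about 0.95 and probably near 1.00.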